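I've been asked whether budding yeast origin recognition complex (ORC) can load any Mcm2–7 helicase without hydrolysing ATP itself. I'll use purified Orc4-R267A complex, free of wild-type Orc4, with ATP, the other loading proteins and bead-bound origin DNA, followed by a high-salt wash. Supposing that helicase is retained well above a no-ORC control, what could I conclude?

Loosely stuck helicase is the obvious concern, but the wash removes it. I am, however, trusting one substitution, and those can cause extra losses that make the targeted function look essential. Replacing a cysteine in the enzyme AMPK, for instance, also costs it a phosphate that supports drug binding.

R267A has such a loss: in stringent gel shifts it lacks wild type's roughly sevenfold ATP stimulation, so occupancy studies there need wild type with ATPγS. But that misleads only when I'm explaining a failure. Weak binding might reduce my signal, but cannot restore hydrolysis.

I'll use the mutant as planned. A positive result would show that ORC's own hydrolysis isn't essential for loading under these conditions, which is all I was asked.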